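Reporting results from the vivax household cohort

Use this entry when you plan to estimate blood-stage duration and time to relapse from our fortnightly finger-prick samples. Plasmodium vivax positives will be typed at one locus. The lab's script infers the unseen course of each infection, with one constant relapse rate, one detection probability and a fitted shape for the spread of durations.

Most people would drop alternate visits and look for agreement, but both fits can run short. This model underestimates duration and time to relapse in simulated one-locus vivax cohorts.

1. Simulate a few cohorts using our schedule, detectability, fitted shape and estimated duration, so that the truth is known.
2. Repeat at about triple the duration, to see whether long infections are recognised.
3. Refit with identical priors, so that you test the actual analysis.
4. Compare both quantities with their inputs. If they come back short, label ours probable lower bounds.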